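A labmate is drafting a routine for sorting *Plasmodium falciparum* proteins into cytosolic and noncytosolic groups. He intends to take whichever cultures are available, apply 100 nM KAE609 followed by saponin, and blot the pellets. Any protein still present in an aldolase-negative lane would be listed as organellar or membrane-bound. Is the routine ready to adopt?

The scoring rule needs changing first. An aldolase-negative pellet can still contain cytosolic protein. For one enzyme, and possibly others, 100 nM gives incomplete leakage whereas 1 µM empties it from the pellet. Mitochondrial and apicoplast signals withstand the higher dose. He should therefore run 0, 100 nM and 1 µM side by side for 2 h and score the last.

He also cannot use just any culture. Neither rings nor parasites adapted to low sodium become saponin-sensitive, and nobody should assume that 1 µM fixes this. The routine should specify synchronized trophozoites near 30–34 h, normal-sodium medium and saponin checked for drug-dependent aldolase release.

Each sample of 1 × 10^7 infected cells then gets 0.05% saponin, two PBS washes and a blot for target, aldolase and the membrane control EXP2. Aldolase in a treated pellet calls for checking stage and detergent ahead of any extra drug.

I would adopt the revised routine, listing targets absent at 1 µM as behaving cytosolically and sending the rest for microscopy.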